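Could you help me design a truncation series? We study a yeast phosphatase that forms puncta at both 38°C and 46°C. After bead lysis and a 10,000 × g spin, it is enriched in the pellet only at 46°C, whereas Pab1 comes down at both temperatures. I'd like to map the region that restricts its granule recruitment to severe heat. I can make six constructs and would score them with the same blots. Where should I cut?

Before cloning, establish whether recruitment really is restricted. Your 38°C puncta suggest that the phosphatase assembles under mild heat and washes out during lysis. Pab1 can stay behind while other proteins leave, so your screen might map a region that governs stability in extract.

Start with the full-length protein.

1. Split unstressed, 38°C and 46°C cultures as treatment ends, fixing a little for counting puncta.
2. Harvest one half immediately. Give the other 1% formaldehyde for 1 hour in ice water, quench with 0.1 M glycine, and wash.
3. Fractionate both as before. Heat in sample buffer for 20 minutes at 95°C to reverse the crosslinks.
4. Divide each pellet-to-supernatant ratio by that of identically processed unstressed cells. Confirm that Pyk1 stays soluble, since fixation can trap bystanders.

If enrichment at 38°C appears only after fixation, the association is probably labile. In that case, score every truncation both ways and by imaging, to separate failure to assemble from failure to survive lysis. Evidence for this recovery is limited, so repeat the pilot before choosing your boundaries.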